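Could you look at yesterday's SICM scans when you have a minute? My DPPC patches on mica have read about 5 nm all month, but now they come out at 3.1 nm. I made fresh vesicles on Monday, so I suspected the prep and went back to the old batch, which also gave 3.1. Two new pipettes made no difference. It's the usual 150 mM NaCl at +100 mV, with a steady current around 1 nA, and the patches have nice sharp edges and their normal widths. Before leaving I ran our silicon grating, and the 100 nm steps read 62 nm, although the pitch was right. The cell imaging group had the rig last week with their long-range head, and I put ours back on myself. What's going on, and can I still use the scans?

Your z scale is off, and the scans should be recoverable. The grating and bilayer both read 62% of their expected height, so your patches are still 5 nm. Most likely a z calibration or gain setting was left over from the head swap.

Save the current configuration, then compare the z sensitivity, amplifier gain and sensor range with a file from before the swap. Restore your head's values and rescan the grating. If they already match, power down, reseat the z drive and sensor cables, and recalibrate if the error persists.

Multiply yesterday's heights by 1.61, leaving x and y alone. The same factor at 5 and 100 nm supports a linear correction. Keep the raw files and grating scan, note the correction, and check anything else recorded since the swap.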